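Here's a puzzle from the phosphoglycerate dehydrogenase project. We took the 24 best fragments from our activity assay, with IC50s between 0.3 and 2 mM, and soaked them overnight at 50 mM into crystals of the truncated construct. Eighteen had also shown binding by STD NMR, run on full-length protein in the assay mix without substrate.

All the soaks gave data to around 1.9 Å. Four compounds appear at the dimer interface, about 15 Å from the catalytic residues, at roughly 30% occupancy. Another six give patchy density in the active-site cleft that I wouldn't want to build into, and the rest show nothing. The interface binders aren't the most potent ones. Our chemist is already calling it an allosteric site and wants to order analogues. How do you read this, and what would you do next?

I suspect your crystals present a different enzyme state from the one you assayed. The assay and STD mix presumably contained NAD, and you don't mention it in the soaks. Cofactor helps organise the cleft and may form part of the fragment site. Without it, the patchy density could be mobile loops, even at 1.9 Å. The interface site is unproven, since 30% occupancy at 50 mM suggests weak, possibly incidental binding.

First check the maps for cofactor, which can co-purify, and look for the same patches in fragment-free crystals. Then run STD on both constructs, with and without NAD, and with NADH. Cofactor dependence points to the crystal's ligand state, while binding only to full-length protein implicates the truncation. Displacement by cofactor suggests those fragments need its pocket empty.

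If cofactor helps binding, or the loops around its empty site are disordered, co-crystallise with 2 to 5 mM, maintain it through soaking and cryoprotection, and repeat the six cleft compounds plus your most potent few. If truncation matters, use a longer construct. If neither does, try co-crystallising the fragments to bypass lattice restrictions, and check their solubility. Also repeat the IC50s with 0.01% detergent and counterscreen any coupling enzymes, as millimolar inhibition is easily artefactual.

I would hold the analogue order until an interface pocket mutation, in otherwise active full-length enzyme, weakens inhibition by those four while sparing the others.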